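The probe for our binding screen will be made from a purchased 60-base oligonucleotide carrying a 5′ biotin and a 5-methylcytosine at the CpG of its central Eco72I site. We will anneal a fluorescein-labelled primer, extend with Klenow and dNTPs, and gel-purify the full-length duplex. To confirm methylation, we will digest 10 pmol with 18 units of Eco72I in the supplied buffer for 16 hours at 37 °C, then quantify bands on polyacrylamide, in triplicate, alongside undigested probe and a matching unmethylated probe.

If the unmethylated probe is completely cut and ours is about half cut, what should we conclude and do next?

Half cleavage would not show that half the probe lacks its methyl group. Klenow copies the template with ordinary dCTP, so the fluorescein strand is unmethylated and the product is hemimethylated. An enzyme blocked by methylation on both strands may only be slowed by methylation on one, and sixteen hours gives a slow reaction time to show. I am sure of the hemimethylation, though less sure how well Eco72I tolerates it.

The other explanations fit less well. The methylcytosine goes in as its own building block during synthesis, and failed couplings mostly give truncated chains, so an even mixture of methylated and unmethylated full-length molecules would require an unusual supplier error. Neither extension nor gel purification removes the methyl group. Complete cleavage of the matching control argues against weak enzyme, unsuitable buffer or poor duplex formation as the source of the resistant half. Agreement among triplicates cannot help, since both a mixture and a slowly cut uniform probe would give reproducible bands.

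The larger risk is to the screen itself. Proteins that prefer a symmetrically methylated CpG could bind this probe weakly, while those that recognise hemimethylated DNA could be favoured. Shortening the digest until the probe looked protected would leave that problem in place.

I would read the result as probable partial protection of a hemimethylated site and derive no methylation percentage from it. Buy the full complementary strand with fluorescein and 5-methylcytosine at the matching CpG, anneal it to the existing biotinylated strand, and purify that duplex. Repeat the same digest with the old probe and unmethylated control alongside. If the new duplex resists while the old one is again half cut, the missing second methyl group explains the result, and the new duplex is the one to screen with.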